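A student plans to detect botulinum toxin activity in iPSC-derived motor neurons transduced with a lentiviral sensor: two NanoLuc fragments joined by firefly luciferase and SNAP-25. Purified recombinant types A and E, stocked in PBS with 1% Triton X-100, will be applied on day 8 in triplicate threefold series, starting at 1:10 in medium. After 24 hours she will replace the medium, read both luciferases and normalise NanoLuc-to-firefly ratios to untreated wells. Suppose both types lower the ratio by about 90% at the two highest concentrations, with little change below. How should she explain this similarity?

The sensor reports cleavage when cutting SNAP-25 separates the NanoLuc fragments, while firefly luciferase indicates how much sensor is present. The ratio is meaningful only if the neurons stay intact and both signals remain well above background.

Here the toxin stocks also deliver detergent. The first three dilutions contain 0.1%, 0.033% and 0.011% Triton X-100. Triton disrupts membranes at around its critical micelle concentration, roughly 0.015%, so the top two doses should lyse the neurons over 24 hours, with damage falling off sharply below that. Replacing the medium then removes the released sensor. Normalisation cannot rescue these wells, because the ratio now comes from residual signal and background, and the untreated controls never received detergent.

She should therefore attribute the similarity most probably to Triton lysis. Both series contain identical detergent concentrations, which explains why they drop abruptly at the same dilution. Although types A and E both cleave SNAP-25, this result demonstrates neither cleavage nor equal potency.

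She can check by looking for a collapse in raw firefly counts, inspecting the cells and running the same dilutions of toxin-free stock buffer, which should reproduce the effect. She should then repeat the assay with detergent-free preparations, or with Triton well below damaging levels and matched across all wells.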